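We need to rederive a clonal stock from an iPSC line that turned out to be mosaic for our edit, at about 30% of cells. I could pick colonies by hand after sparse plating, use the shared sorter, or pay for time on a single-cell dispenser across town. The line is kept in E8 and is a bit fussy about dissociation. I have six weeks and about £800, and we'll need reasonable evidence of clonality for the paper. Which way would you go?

I'd use the shared sorter, with sparse plating as a same-day backup. It gives better evidence of clonality than picking and leaves money for validation.

- Harvest at 60 to 70% confluence with Accutase, pipetting minimally. Use CloneR2 or CEPT, which usually give better cloning survival than Y-27632 alone.
- Sort live singlets into three 96-well plates, ideally coated with laminin-521, using single-cell mode, a 100 µm or larger nozzle and low pressure. Even 10% survival should give about eight edited clones.
- Leave the supplement on for three to four days, then feed with E8. Image wells within the first day and as colonies form.
- For the backup, seed 500 to 1,000 strained cells per 10 cm dish, mark isolated single cells and pick only their colonies.

Split and genotype in weeks two to three, then expand and freeze three clones by week five. Report the sort gates, images and amplicon sequencing showing about 50% or 100% edited reads. For apparent homozygotes, exclude a deletion of the other allele.

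Reserve roughly half the budget for genotyping, mycoplasma testing and copy number checks, including 20q11.21, since cloning can favour abnormal cells. Book these now because results may run past week six.

The dispenser becomes worthwhile if the sorter plates are nearly empty at day seven, or if nobody can sort aseptically.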